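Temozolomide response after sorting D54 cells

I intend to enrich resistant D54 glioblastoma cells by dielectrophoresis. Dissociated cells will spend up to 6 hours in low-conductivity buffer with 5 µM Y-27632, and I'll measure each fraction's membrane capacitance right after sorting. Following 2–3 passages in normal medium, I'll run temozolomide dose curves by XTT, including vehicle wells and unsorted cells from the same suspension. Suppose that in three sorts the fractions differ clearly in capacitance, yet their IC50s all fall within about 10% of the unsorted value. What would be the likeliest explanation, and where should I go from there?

Y-27632 does more than keep dissociated cells alive. It relaxes the actin cortex and suppresses blebbing, so it could alter cell shape and measured capacitance. However, every fraction receives it, its inhibition reverses after washout, and two or three passages separate it from drug testing. It might modestly affect which cells are sorted together, but lastingly equalizing their temozolomide sensitivity is unlikely.

The dissociation reagent and low-conductivity buffer also act on the cells, trimming surface proteins and allowing ion loss and volume changes over six hours. Some capacitance variation could therefore reflect handling. This would dominate only if the fractions differed substantially in damage or waiting time, which viability and early versus late measurements would reveal.

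The assay could also compress real differences. Temozolomide hydrolyzes within hours in medium, and its characteristic killing requires subsequent rounds of replication. A short XTT assay may thus need very high doses, where general toxicity and the DMSO carrier contribute. Solvent-matched vehicle wells address the carrier, and an exposure and recovery period spanning several doublings should preserve a substantial resistance difference.

The likeliest explanation is that the sort separated cells by a real electrical property that does not mark stable temozolomide resistance under these conditions. Capacitance reflects membrane folding, cell cycle and, unless normalized, size, all of which can redistribute during expansion. A 10% IC50 spread is within ordinary assay variation, so there is no evidence of lasting enrichment, although a transient difference remains possible.

The next step is to measure capacitance and drug response together, both after overnight recovery and after two or three passages, using clonogenic survival and a known resistant comparator. An early survival difference that fades with capacitance would indicate a transient state. Equal survival while capacitance still differs would argue for abandoning it as the selection marker and deriving resistant cells by drug selection.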